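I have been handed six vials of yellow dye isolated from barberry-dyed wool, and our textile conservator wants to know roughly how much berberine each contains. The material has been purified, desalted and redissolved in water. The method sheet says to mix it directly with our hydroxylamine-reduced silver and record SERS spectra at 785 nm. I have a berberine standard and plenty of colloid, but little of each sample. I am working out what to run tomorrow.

Above all, I must measure every vial at more than one dilution. Berberine does the aggregating here, so its signal climbs from nothing at 0.1 µM to a sharp maximum near 1 µM, then drops severalfold by 10-100 µM. If I simply ranked intensities, I could call the richest sample the poorest.

I will run standards at 0.1, 0.5, 1, 5, 10 and 100 µM final, always with one volume of solution to nineteen of colloid. Each vial goes in neat and diluted tenfold, and I will integrate 1242-1308 cm⁻¹ immediately after mixing. A stronger signal on dilution means I started beyond the peak. An unchanged, weak one suggests the plateau, so I will dilute again. I will accept only a concentration that fits all readings.

I cannot place the peak from monolayer arithmetic or visible aggregation, but the strongest extinction near 700 nm should guide me. Residues from the wool could shift or erase the peak, so I will spike one sample with standard to check that it follows my curve.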